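## Why related cell states collapse into one label

When you label single cells by their highest SCANPY `score_genes` or Seurat `AddModuleScore` score, you might expect control subtraction to make signatures comparable. For related states, one signature can win regardless of identity, even with non-overlapping marker lists. Among naive, intermediate and memory human B cells, the memory signature scores highest in all three states. Certain signatures also score high regardless of identity in neuronal differentiation.

In blood cells, the reason is poorly matched controls. These methods draw control genes from expression bins, and the top bin spans a wide range. Genes near its bottom score too low and genes near its top score too high, so highly expressed markers give each list its own offset. Whether this cause also explains errors in neurons or tumors isn't established.

For distinct types, such as B cells, monocytes and NK cells, ordinary scoring works well.

## Matching controls before taking the highest score

Use Adjusted Neighborhood Scoring (ANS) by default for related states. It matches controls to each marker's average expression and gives comparable score ranges across B cell states. With 100 controls per marker, it drops markers among the 50 most expressed genes, which lack suitable controls. It beats binned scoring on B and T cell states even without that filter.

ANS also labels more accurately in neuronal differentiation and in breast, ovarian and skin squamous cancers, while SCANPY is slightly better in lung adenocarcinoma. Poorly specific markers limit any scoring method. Even with ANS, expect balanced accuracy of only about 60% for CD4 T cell, breast cancer and ovarian cancer states. Its advantage isn't established for signatures from independent studies, datasets missing a scored state, or non-human or spatial data. Whether simply centering ordinary scores works as well also isn't established.

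If you keep binned scoring, remove markers that fall among your dataset's 100 most expressed genes. This gives accuracy comparable to ANS for B and T cell states, though the cutoff isn't established elsewhere. Removing only the top 50, or the whole top bin, works less well.

With either method, score all samples together. Pooling reduces score variation between tumor samples and shifts from sequencing chemistry, though its effect on labeling accuracy isn't established.

To check existing labels, average each signature across all cells and within independently identified groups. If each group's own signature wins, switching is less likely to matter. If the overall means differ and one signature wins in every group, rescore with ANS and compare the labels. For a new analysis of related states, start with ANS.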